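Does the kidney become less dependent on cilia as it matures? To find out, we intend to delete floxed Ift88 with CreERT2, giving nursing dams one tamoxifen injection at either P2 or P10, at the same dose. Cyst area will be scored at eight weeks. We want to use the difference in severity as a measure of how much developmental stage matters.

Measure Ift88 deletion for both induction days, and confirm it at the recombined junction, before interpreting cyst area. Severity depends on how many cells lose the gene as well as how they respond. For Pkd1, measured kidney deletion by this route is roughly 20–30% at P2 and about 1% at P10. A similar fall at Ift88, whether it came from Cre activity, locus access or drug intake, would confound your comparison.

Begin with separately dosed litters, taking about three pups per day from different litters, plus uninduced controls, all at eight weeks. Use Cre-positive flox/+ littermates, which avoids distortion from any null allele. Assay Ift88 directly, since a Rosa26 reporter can behave differently.

Now consider what duplex droplet digital PCR counts, using 100 ng DNA per 25 µL. An amplicon outside the floxed region sees two copies per cell. If a fraction f of floxed alleles is excised and lost, an inside amplicon sees 2 − f. The inside/outside ratio R, relative to its wild-type value R0, is then 1 − f/2. Hence:

Percent deletion = 200 × (1 − R/R0).

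Excised DNA, however, can stay for months as circles. If a fraction c remains, the inside count becomes 2 − f + cf, and the formula returns 100 × f × (1 − c). It reads low, and c need not be equal in your two groups.

Each deletion also leaves one chromosomal junction, whatever becomes of the circle. With calibrated junction concentration J and outside concentration O, J/O = f/2, so percent deletion is 200 × J/O. Obtain this at both ages.

For P10, plan for f of 0.01 or less. That changes the ratio by at most 0.005, so try junction counting first. Relative counting error is about 1/√N, so merge wells until there are at least 100 positives, giving about 10%. Let undeleted controls define the detection limit.

If deletion is adequate and comparable, go ahead with the cyst comparison. If P10 falls short, adjust its dosing or move it earlier, and remeasure before assigning any difference to stage.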